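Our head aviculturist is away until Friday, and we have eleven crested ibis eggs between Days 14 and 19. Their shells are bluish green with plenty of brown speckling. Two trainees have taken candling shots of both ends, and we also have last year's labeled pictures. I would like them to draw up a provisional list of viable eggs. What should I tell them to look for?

Tell them: "Find the bright pocket at the blunt end. A sharp, smooth outline against the contents means probably alive. A fuzzy outline means probably dead or infertile. Reshoot unclear pictures." Your eggs are old enough for that outline to have sharpened, and decay after death makes it fuzzy. They should not demand veins or wait for a blood ring, since speckling can hide either, and healthy eggs could be listed as lost. The rule is only lightly tested, so quiz them on last year's pictures with the labels covered, and keep every egg incubating until your aviculturist recandles it.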